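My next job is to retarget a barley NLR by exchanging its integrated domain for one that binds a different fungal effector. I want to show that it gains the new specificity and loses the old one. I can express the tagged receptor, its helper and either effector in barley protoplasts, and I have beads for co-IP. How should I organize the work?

I should build a domain-deleted receptor alongside the chimera and let activation decide. In *N. benthamiana*, rice Pikm-1 carrying the OsHIPP43 domain still pulls down AVR-PikD without responding, and the association survives deleting the integrated domain altogether. For my barley receptor, that is a risk to check, so my first co-IP will compare wild type, chimera, deletion and an unrelated tagged bait at matched inputs. I'll measure cell death with the helper against no-effector samples, confirming that the old effector activates the wild type. If only the new effector activates my chimera, I'll call it switched.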